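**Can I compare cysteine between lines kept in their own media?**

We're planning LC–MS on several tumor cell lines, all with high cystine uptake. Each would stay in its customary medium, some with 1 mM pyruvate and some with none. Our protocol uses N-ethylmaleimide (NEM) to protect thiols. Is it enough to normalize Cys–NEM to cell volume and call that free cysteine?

**Best answer:** Normalizing won't make it free cysteine. NEM also takes cysteine from any adduct that comes apart during handling, so label your axis "chemically available cysteine."

Your media make that distinction relevant. In bile duct cancer cells with high cystine uptake, pyruvate forms an adduct with cysteine, called 2MTDC, and NEM extraction depletes it. Two cultures could therefore read alike while differing in free cysteine. The pattern is clearest at 800 µM cystine and less certain at 200 µM, and for other tumor types it is a possibility to guard against.

The easiest precaution is to give every line the same pyruvate concentration and keep your protocol.

If you can't, add sister wells extracted with 500 µL of plain 80% methanol, and measure 2MTDC and triose phosphates there. That extract can't quantify cysteine, so you still need the NEM wells. Cysteine's irreversible triose phosphate conjugates, 1DC and 3GC, survive either solvent, but use them only as backing, after checking that triose phosphates and export are comparable.

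In your place, I'd match pyruvate before plating anything.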